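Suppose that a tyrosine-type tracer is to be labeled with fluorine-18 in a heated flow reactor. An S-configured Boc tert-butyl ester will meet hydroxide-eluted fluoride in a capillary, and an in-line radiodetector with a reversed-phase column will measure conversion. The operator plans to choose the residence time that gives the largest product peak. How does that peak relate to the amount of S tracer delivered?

An achiral column reports S + R. Define enantiomeric excess as ee = 100 × (S − R)/(S + R). The S activity is then the peak activity multiplied by (1 + ee/100)/2, so a racemic peak is only half S.

Assume that base removes the alpha proton and that reprotonation occurs on either face, which is a likely but unproven mechanism. If each enantiomer inverts with rate constant k, then d(S − R)/dt = −2k(S − R), and ee(t) = ee(0) × exp(−2kt). Longer heating could thus enlarge the peak while degrading the tracer. Because final ee depends on both ee(0) and the reaction, precursor and product each need chiral HPLC, verified with a racemic standard.

In manual labeling at 85 °C, this type of ester loses about 20 points with hydroxide and half as much with tosylate. That is a reason to check the flow reactor, whose losses may differ. An N-trityl tert-butyl ester is the best bet, although its advantage may not come entirely from protection.

Seek that precursor, use tosylate elution while the Boc ester remains in use, and choose residence time by ee as well as conversion.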